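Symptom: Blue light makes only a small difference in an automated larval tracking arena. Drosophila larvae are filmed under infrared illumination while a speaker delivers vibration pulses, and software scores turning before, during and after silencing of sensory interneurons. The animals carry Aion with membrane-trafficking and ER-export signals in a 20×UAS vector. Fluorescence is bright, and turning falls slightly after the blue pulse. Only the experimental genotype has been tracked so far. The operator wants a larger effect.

Likely cause: Expression may be too high. Trafficking signals deliver opsin to the surface more efficiently, so less is needed, and an excess can impair behaviour before activation. Little response then remains to suppress, and adding light or transgene copies cannot restore it. Software that normalises each animal to its own starting value will hide the defect.

Remedy:

1. Check the raw baseline first. Track dark-reared, retinal-fed larvae alongside parental and no-retinal controls, without activating light. A drop after blue light does not validate the line, because impaired animals can still show one.

2. If the baseline is abnormal, exclude light leaks from monitors, indicator lamps and the incubator, then repeat the comparison.

3. If it remains abnormal, lower expression. Remake the line in a 5×UAS vector such as pUAST-attB at attP2, omitting boosters such as Syn21 as a precaution. Compare both strengths at the same landing site if possible. Do not rely on Kv2.1 soma targeting, whose benefit in mammalian neurons may not carry over to larvae.

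4. Recheck the baseline. Raise expression only if it is normal and silencing is inadequate.

5. Activate with 460 nm at 0.08 mW/cm² for 30 seconds, measured at the arena surface. Slowly closing channels accumulate in the open state, so dim light suffices.

6. Test duration and reversal in separate animals. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes. For reversal, apply 595 nm at 7 mW/cm² immediately after activation.

Accept a line that matches controls beforehand, turns clearly less throughout the silencing interval, and recovers after the reset. Some turning will probably remain.

The baseline defect is known from one opsin in one nociceptive circuit, and its mechanism is unsettled. The vectors also differ in more than UAS number. Step 1 shows whether your line is affected, and weak drivers may still need stronger expression.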